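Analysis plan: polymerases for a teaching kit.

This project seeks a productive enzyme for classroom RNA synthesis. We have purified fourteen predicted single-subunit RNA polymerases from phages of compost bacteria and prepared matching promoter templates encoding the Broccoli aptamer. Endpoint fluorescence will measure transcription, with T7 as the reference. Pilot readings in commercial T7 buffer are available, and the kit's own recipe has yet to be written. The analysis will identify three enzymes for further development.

No candidate will be ranked or excluded until tested at both pH 6.5 (40 mM MES) and 7.5 (40 mM HEPES). Such enzymes can have narrow acidic optima, so the pilot may understate output severalfold, and stopping at 7.0 could conceal most of the difference.

Stopped reactions will be diluted into one neutral dye buffer. Each score will equal the candidate's highest blank-subtracted fluorescence divided by T7's highest. Because few enzymes have documented acidic optima, we will locate peaks directly, titrating weak but active candidates from pH 6 to 9 in 0.5 steps.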